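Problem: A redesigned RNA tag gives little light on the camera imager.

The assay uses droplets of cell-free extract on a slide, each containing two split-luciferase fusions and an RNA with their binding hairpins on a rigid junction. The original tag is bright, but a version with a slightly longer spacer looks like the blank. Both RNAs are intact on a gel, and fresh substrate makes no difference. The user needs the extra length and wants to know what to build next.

Light from a rigid tag depends on which way its hairpins face, and a helical spacer turns them by about 33 degrees per base pair. A modest insertion can therefore extinguish a tag that a larger insertion would partly revive.

1. Predict the fold of each whole tag, checking that the dark one retains both hairpins. Count the pairs gained over the bright original. A spacer that pairs with itself gains about one per two nucleotides. Lengths already in base pairs need no halving, and unstructured spacers should show no periodicity.

2. Multiply the added pairs by 33 degrees for rotation and 0.28 nm for extension. Using the nucleotide count doubles both and can make the worst design look best.

3. Choose by angle, then by distance. Expect almost no signal near a half turn, roughly 8 to 11 added nucleotides, and reduced but real signal near a full turn, roughly 18 to 22.

4. Build a series covering at least 20 added nucleotides. These ranges are inferred from a single scaffold family, so yours may differ. A rebound points to orientation, since distance alone would give a steady decline.

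5. Try both hairpin orders before changing stems or protein linkers. Order can decide whether there is any light, while longer linkers offer small gains and are unlikely to rescue a half turn.

6. Recheck neighboring spacers if you changed reporters for imaging. Bulkier fusions may prefer slightly more room.

7. Use low-affinity SmBiT to limit background, and divide each droplet's intensity by that of reporter without RNA. Confirm that single hairpins and a binding-defective mutant stay dark, and include a flexible tag as a benchmark.

8. Titrate the RNA and compare equal amounts. Too much draws the reporter halves onto separate molecules, dimming even a good design.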